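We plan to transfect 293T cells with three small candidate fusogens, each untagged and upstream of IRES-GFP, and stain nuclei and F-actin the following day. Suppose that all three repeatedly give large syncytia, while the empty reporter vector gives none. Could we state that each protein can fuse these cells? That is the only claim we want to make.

Your proteins would be judged through a construct carrying something extra, so it's fair to ask whether the construct could be deciding the result. Such additions can obscure an activity that is barely detectable anyway. With IRES-GFP, a weak fusogen can appear inactive although the cells are green, and nobody knows why. That is why negatives and rankings need the untagged ORF expressed alone.

For this to mislead you, however, there must be a blank result or a comparison of strengths, and you would have neither. A cassette that sometimes hides fusion doesn't undermine fusion that you plainly see, and your empty vector would show that the reporter isn't responsible.

So yes, state that all three can fuse 293T cells. Describe the constructs and show the stained syncytia beside the control. Clear positives from reporter plasmids need no recloning to support that claim.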